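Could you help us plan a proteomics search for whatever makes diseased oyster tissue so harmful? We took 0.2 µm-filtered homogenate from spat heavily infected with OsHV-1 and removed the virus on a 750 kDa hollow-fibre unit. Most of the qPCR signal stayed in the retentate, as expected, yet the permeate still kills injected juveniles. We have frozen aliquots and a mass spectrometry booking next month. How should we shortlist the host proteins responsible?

First establish whether virus is causing those deaths. Despite the virion's size, roughly 5% of OsHV-1 can cross 750 kDa fibres, enough to kill about as effectively as the whole inoculum.

Refilter an aliquot at 500 kDa, match the fraction volumes, and multiply qPCR concentration by injection volume to obtain each dose. Compare survival with the new permeate, its retentate, the old permeate and seawater. This check matters because evidence for 500 kDa is sparse. If lethality follows the viral genomes into the retentate, infection is the likely explanation, and the protein search should wait.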